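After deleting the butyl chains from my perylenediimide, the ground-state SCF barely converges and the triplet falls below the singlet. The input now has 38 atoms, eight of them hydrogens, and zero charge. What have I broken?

You've almost certainly left the imide nitrogens uncapped. The parent perylenediimide has 40 atoms, ten of them hydrogens, so you're two hydrogens short. That makes a diradical, which explains both the struggling closed-shell SCF and the low triplet.

Add a hydrogen to each nitrogen, about 1.01 Å along the old bond to the butyl group. Methyl caps also work, giving 46 atoms, and mimic the chains slightly better. Relax just the caps if you want to preserve the crystal geometry.

Rerun as a neutral singlet from a fresh guess, since the old orbitals describe the diradical. It should converge readily, with the triplet roughly 1.2 eV above the ground state, depending on the method. If it doesn't, look in a viewer for misplaced or overlapping atoms.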